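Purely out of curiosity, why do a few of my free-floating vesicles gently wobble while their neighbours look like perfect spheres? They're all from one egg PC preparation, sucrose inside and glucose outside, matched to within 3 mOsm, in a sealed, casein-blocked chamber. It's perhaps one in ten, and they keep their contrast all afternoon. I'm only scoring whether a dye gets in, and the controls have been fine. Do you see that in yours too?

That's normal in a vesicle preparation. The wobblers have slightly more membrane than they need to enclose their volume, so their tension is very low and thermal motion produces visible ripples. Their neighbours are taut enough that the ripples are too small to see.

Vesicles form with different amounts of spare area, and a percent or so is enough to show, however well you match the solutions. Keeping their contrast means they aren't leaking sugar, so with your controls behaving, you can score them along with the rest.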